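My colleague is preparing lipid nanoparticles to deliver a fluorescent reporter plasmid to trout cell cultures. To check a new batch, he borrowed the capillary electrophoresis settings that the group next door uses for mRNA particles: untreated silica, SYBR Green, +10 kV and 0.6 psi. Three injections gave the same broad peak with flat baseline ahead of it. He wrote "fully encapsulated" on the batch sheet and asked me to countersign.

Looking for a separate free peak at positive voltage is standard for mRNA, but free plasmid travels with the stained particles under those settings. A badly loaded batch could give this same trace, and repeat injections merely reproduce the overlap. Integrating at the plasmid's migration time would be no better, since it would count particles as free DNA.

I would sign only after a rerun with electroosmotic flow suppressed and polarity reversed. He should replace the NaOH wash with a one-minute dynamic neutral coating rinse, use 25 mM Tris at pH 8.0 with 1:10,000 dye, and start at −10 kV with 0.6 psi toward the detector. Any unpackaged plasmid should then lead the particles by a clear margin.

Support for these settings comes mainly from plasmid of about 3 kb, so he should confirm that his own construct, spiked in, lands in the leading peak. The sheet should report free concentration over total concentration after propanol release, each dilution-corrected and measured against standards in the matching matrix.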